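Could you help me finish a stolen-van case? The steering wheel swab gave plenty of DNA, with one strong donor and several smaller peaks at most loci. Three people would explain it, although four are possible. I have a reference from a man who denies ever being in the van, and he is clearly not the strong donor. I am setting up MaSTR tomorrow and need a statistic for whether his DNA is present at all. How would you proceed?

A real donor occupies the same component of a mixture at every locus. Your likelihood ratio (LR) should therefore allow him any position but hold it throughout the profile. For N unrelated unknowns, with positions i and loci l, that gives:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

1. Report this Overall LR, even if it is labelled "sub-sub-source", after confirming your version's definitions. The Simple ("sub-source") LR does not track position and can run orders of magnitude higher for a minor donor. If you model four people when there were three, expect it to exceed 1 even for someone absent.

2. Analyse the swab with both three and four contributors, and disclose any change in conclusion. Using only three risks excluding a real minor donor.

3. Run known mixtures at the true count, one fewer and one more, recording both LRs for donors and many simulated non-contributors. Evidence on the inflation is limited, so measure it locally.

4. Repeat the case runs, expecting agreement within about tenfold.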